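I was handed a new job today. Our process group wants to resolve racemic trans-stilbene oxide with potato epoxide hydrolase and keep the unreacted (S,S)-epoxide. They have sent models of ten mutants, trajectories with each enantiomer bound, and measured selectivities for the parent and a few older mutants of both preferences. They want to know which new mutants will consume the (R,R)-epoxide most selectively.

I could count attack-ready frames, but each reacting carbon carries a phenyl ring. Crowding and conjugation can change sharply as the bond forms, closer in than these trajectories go. Even perfectly converged counts could point to the wrong enantiomer.

I need the competing transition states. This enzyme attacks through an aspartate, so I will model that attack at both carbons of each enantiomer.

I will build 300–350 atom clusters covering substrate, catalytic residues and pocket, with mechanistic protonation, hydrogen caps and anchored boundary atoms. After optimizing reactants and transition states with B3LYP-D3(BJ)/6-31G(d,p), I will add that level's zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies.

Using each enantiomer's lowest transition state, ΔΔE = E(S,S) − E(R,R), and selectivity is roughly exp(ΔΔE/RT). The recovered ee also depends on conversion. I want large positive gaps without excessive barriers.

The evidence for this recipe comes from a different system, and later catalytic steps could matter here. I will therefore require correct preferences for the measured mutants first, and treat differences within their errors as ties.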